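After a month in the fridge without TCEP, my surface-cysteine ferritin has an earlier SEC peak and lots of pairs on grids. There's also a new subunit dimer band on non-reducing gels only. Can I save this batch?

Yes, very probably. A dimer band that disappears on reduction, together with paired cages and an earlier peak, points to disulfides between surface cysteines on neighbouring cages. Those are reversible, and ferritin tolerates reduction well.

Add 5 mM TCEP to a small aliquot and leave it for an hour at room temperature, at pH 7 to 7.5 in HEPES or Tris with your usual salt and 1 mM EDTA. Use a fresh, neutralised stock, because TCEP hydrochloride is acidic enough to precipitate protein in a weak buffer. Then rerun the SEC and non-reducing gel. Add about 20 mM N-ethylmaleimide to the gel sample before SDS so that disulfides can't form during heating. If the peak moves back and the band fades, treat the rest, spin it down and collect the single-cage peak by SEC.

If recovery is only partial, try 10 to 20 mM DTT overnight in the fridge, since it sometimes reaches crowded disulfides better. Anything still paired after that is best left behind on the column. If your cages carry an iron core, keep the treatment short, omit the EDTA and desalt promptly, as reductants and chelators can mobilise iron.

Before using the batch for conjugation, measure free thiols with Ellman's reagent after thorough desalting, or run a small test labelling. Some cysteines may have oxidised beyond what TCEP can reverse, which would lower labelling even with a perfect SEC trace. Remove the reductant just before maleimide coupling, since TCEP interferes as well as DTT, and label the same day. I'd only make a new batch if labelling stays too low for your purpose.

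For storage, keep it in 0.5 to 1 mM TCEP and refresh that every week or two, preferably avoiding phosphate, in which TCEP is less stable. For longer periods, flash-freeze aliquots with 10% glycerol and store at −80 °C once you've checked that one thaws cleanly.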